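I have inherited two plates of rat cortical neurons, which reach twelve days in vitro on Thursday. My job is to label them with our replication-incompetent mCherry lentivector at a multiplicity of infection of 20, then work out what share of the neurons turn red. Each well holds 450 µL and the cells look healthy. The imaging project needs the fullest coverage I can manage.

The natural first move is to pipette in vector alone, perhaps reaching for Polybrene if labelling disappoints. But Polybrene harms neurons, and by Thursday these cells will have a hyaluronan-rich coat that seems to keep particles out. I would be leaving perfectly transducible neurons dark.

So I will loosen that coat with bovine testicular hyaluronidase, made that morning at 90 U/mL in complete medium. Each well keeps 290 µL of conditioned medium and gets 150 µL of warm enzyme, then 10 µL of vector. That gives 30 U/mL. Crucially, nobody feeds them for at least 48 hours.

This dose should not measurably increase death, whereas ten times as much would kill most cells. The supporting data are sparse, so I will include 0 and 10 U/mL wells and check propidium iodide with Hoechst after three and seven days.

Next Thursday I will score mCherry among NeuN-positive cells. I will also compare neurites across doses, since hyaluronan affects their growth, and cut back the enzyme if they differ.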